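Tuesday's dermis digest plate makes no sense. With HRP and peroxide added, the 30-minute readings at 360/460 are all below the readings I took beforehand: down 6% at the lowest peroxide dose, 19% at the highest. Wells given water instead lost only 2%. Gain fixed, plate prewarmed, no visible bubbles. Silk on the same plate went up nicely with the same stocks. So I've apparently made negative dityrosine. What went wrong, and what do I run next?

Probably nothing went wrong with your technique. Dermal matrix fluoresces at 360/460, and HRP and peroxide together can lower a digest's own fluorescence, more so at higher doses, possibly by oxidation. Neither your starting reading nor the water wells capture that loss, so subtraction goes negative even if crosslinks form. Those filters catch only the edge of dityrosine's signal, and pepsin-digested collagen has little tyrosine, so any gain is easily swamped. Tyrosine-rich silk makes enough to show anyway, which also clears your stocks.

I would run one plate, in triplicate:

1. Check that the digest is at pH 7.4 first. Residual acid suppresses dityrosine fluorescence.
2. Compare water, HRP alone, peroxide alone and both across your dose range, with matched volumes and silk as a positive control. A fall with peroxide alone indicates direct bleaching, while a fall needing both suggests enzymatic oxidation.
3. Read at about 320/405 as well as 360/460, before addition, immediately afterwards and every two minutes. A rise at 405 alongside a fall at 460 supports hidden crosslinking.
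4. Find where each averaged trace bottoms out, perhaps around ten minutes, though dermis may differ. Measure any gain from there and report the drop separately. This misses crosslinking during the dip.
5. Read absorbance at 320, 360 and 460 nm. An increase suggests that colour or cloudiness is masking fluorescence, in which case dilute the digest.

If 320/405 stays flat, there may be very little crosslinking, and even a rise need not mean a stable gel. Check by rheometry against a control without peroxide, or measure dityrosine by HPLC after acid hydrolysis. Should you need more crosslinks, blend in silk or couple tyramine to the digest. Silk can hide the same loss, so compare blends with the sum of their separately reacted components, without assuming they add exactly.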